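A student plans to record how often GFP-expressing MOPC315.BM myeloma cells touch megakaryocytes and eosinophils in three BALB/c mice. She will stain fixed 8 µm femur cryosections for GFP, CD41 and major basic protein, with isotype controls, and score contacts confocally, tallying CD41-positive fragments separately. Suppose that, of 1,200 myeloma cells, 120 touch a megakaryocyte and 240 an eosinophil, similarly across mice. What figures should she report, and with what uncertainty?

Let's start with the arithmetic: 120 out of 1,200 is 10%, and 240 is 20%. If cells were independent, we would have 95% intervals of about 8–12% and 18–22%. Neighbouring cells share surroundings, though, so the mouse is our unit. With three mice, the interval is the mean plus or minus 2.5 times the between-mouse standard deviation. An illustrative deviation of two percentage points would give us plus or minus five.

Could size mislead us? A megakaryocyte is several times wider than an eosinophil and offers much more surface for chance contact, although eosinophils are more numerous. That could easily matter twofold if we claimed a preference, which would need a comparison with randomly placed cells. But we are asking how often cells touch, and a chance contact still counts. Tallying CD41-positive fragments separately also keeps platelets from inflating the figure.

We should also ask what the section misses. At 8 µm it is thinner than a typical myeloma cell, so some partners lie above or below the cut. Whole-cell frequencies will probably be higher, but our figures remain valid as contacts seen in sections.

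So she should report that 10% of myeloma cells touched a megakaryocyte and 20% touched an eosinophil in 8 µm sections, giving the counts, all three mouse values and the mouse-based intervals. Counting error alone is about two percentage points either way, and the real intervals may be somewhat wider. These figures describe contact frequency without establishing a preference.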